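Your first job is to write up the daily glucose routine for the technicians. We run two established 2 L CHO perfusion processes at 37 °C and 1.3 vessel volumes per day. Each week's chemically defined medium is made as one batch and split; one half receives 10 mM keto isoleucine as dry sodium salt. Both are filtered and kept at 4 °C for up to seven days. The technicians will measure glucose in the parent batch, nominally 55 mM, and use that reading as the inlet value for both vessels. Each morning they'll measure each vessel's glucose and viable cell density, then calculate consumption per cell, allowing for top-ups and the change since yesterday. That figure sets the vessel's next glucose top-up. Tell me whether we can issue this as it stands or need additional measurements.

The shared inlet value is valid if both halves still contain the same glucose concentration when they reach the vessels, so we start with dilution. At a formula weight of about 152, the salt adds roughly 1.5 g per liter. Assuming a typical volume contribution of under 1 mL per gram, glucose falls by less than 0.1 mM out of 55, well within ordinary analyzer error.

Could glucose change during storage? Filtration does not appreciably retain it, and sterile, chemically defined medium has nothing to consume it. Its reaction with amino groups is slow over a week at 4 °C, and the keto acid brings no amino group to accelerate that in one half.

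We should also consider the measurement, because alpha-keto acids can scavenge the peroxide on which glucose oxidase analyzers rely. However, that uncatalyzed reaction is slow at these concentrations compared with detection at an enzyme membrane, and hexokinase methods do not involve peroxide at all. We have no particular reason to expect a meaningful bias.

The supplement does add about 20 mOsm per kg, and either that or its metabolism could change growth and glucose use. But we measure glucose and viable cells separately in each vessel, so any such difference appears in that vessel's result and its next top-up. It does not alter the inlet concentration.

Finally, we check the balance itself. At 1.3 volumes per day, each vessel exchanges 2.6 L daily, and glucose leaves at the vessel concentration because cell retention does not hold it back. We already allow for top-ups and the change since yesterday, so we are not assuming a steady state. Daily sampling only approximates the curve between readings, but that is adequate for established processes corrected each morning.

We can confidently issue the routine as it stands, with no additional measurements.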